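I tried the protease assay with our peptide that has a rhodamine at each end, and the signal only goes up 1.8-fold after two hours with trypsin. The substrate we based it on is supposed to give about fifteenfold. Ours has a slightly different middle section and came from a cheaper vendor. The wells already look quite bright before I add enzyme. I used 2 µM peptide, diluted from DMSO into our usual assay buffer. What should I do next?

Take absorbance spectra of the intact peptide and a complete digest, from 450 to 650 nm. The bright starting wells suggest poor initial quenching. For tetramethylrhodamine, a well-quenched peptide has a strong band near 520 nm that gives way to 555 nm on cleavage. Run LC-MS on both samples too, to separate these causes:

- Fluorescent impurities are likeliest, whether free dye, singly labeled peptide or fragments. Even 10% unquenched dye cuts fifteenfold to about sixfold, and your result would need about half. Repurify by HPLC or request a replacement.
- Your new middle section may prevent dye stacking. Suspect this if the peptide is pure and doubly labeled but has little dimer band. Return to the original sequence or use a more flexible one, with the same dye isomer and linkers.
- Detergent, BSA or excess DMSO may separate the dyes. Compare with plain buffer containing at most 1% DMSO.
- Digestion may be incomplete. Add tenfold more fresh trypsin, and check that you still have a lysine or arginine that isn't followed by proline.

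Meanwhile, repeat at 0.2 µM with buffer-only and no-enzyme wells, setting the gain on the digest so detector saturation can't hide the rise. If possible, include the original substrate. If it works alongside yours, your enzyme, buffer and reader are fine.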